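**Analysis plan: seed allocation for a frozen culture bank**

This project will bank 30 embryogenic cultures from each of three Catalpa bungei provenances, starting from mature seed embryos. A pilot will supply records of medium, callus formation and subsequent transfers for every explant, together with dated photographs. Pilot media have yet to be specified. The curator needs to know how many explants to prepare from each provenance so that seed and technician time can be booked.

Allocation will be based on embryogenic yield. Total callus frequency would understate our needs, particularly on conventional 2,4-D medium with little cytokinin, where this material forms brown callus that later dies.

The pilot will therefore use benzyladenine (BA) with a little naphthaleneacetic acid (NAA) and estimate three proportions per provenance:

- G is the fraction of explants forming green, compact callus in darkness on MS with 1.5 mg/L BA and 0.2 mg/L NAA. Yellow and brown callus will be tallied separately.
- Y is the fraction of green calli turning yellow-green under 16-hour days on DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA.
- E is the fraction of those becoming embryogenic on 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA.

Absence of embryogenic tissue before the return to MS will not count as failure.

Required explants equal 30/(G × Y × E). A provisional yield of 4% implies 750 per provenance. That assumption has narrow genetic support, so pilot estimates will replace it once embryo production is confirmed.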